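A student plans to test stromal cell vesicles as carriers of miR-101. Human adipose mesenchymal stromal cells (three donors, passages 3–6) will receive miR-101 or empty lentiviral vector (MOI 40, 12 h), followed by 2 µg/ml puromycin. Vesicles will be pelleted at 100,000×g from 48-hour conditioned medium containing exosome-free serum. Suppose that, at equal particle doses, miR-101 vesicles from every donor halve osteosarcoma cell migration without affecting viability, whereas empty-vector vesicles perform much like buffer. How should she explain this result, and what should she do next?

My first question is what differs between the two preparations. Both come from transduced, selected cells grown in the same medium, and the particle doses match. Unchanged viability also argues against killing as the reason fewer cells migrate.

Could transduction and puromycin have changed the stromal cells' identity? They might shift it somewhat, but the empty-vector cells went through the same treatment and their vesicles are inactive. A change would have to be specific to the miR-101 construct, in all three donors, to explain the result. Surface markers and differentiation assays would confirm the description of the cells, but I don't see selection accounting for the effect.

I also wonder whether miR-101 itself is the active cargo. Overexpression could alter other vesicle contents, and a 100,000×g pellet includes some nonvesicular material. Either would have to supply substantial activity specific to the miR-101 cells. That is possible, but transfer of the overexpressed microRNA is the simpler explanation, and it can be tested directly.

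I would therefore explain the result as miR-101 engineering giving the vesicles antimigratory activity, most likely by delivering miR-101 that represses targets in the osteosarcoma cells. Next, she should confirm that miR-101 is enriched in the vesicles, resists RNase unless detergent is added, and follows the vesicles through size-exclusion purification. She should then show that recipients gain mature miR-101 and repress a target such as EZH2. The decisive experiment is whether a miR-101 inhibitor in the recipients restores migration. If it does, invasion assays and a metastasis model are justified.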